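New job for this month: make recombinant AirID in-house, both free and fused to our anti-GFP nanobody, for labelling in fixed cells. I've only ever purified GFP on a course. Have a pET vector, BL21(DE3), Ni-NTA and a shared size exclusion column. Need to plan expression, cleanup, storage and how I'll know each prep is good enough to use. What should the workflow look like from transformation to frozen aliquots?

Make both with His tags, starting with free AirID as the easier prep. Transform BL21(DE3), grow an overnight starter, then grow 1 L to an OD600 of 0.6 and induce with 0.2 mM IPTG overnight at 18 °C, saving gel samples throughout. If the nanobody fusion is insoluble, try SHuffle T7 to help its disulfide form.

Working cold, sonicate in 50 mM Tris pH 8, 300 mM NaCl and 20 mM imidazole with protease inhibitors, then spin at 20,000 g for 30 minutes. The supernatant goes onto 1 to 2 mL of Ni-NTA, followed by 20 column volumes of 30 mM imidazole wash and elution at 250 mM. Size exclusion, booked for the same day, removes aggregates and free biotin. Use 20 mM HEPES pH 7.5, 150 mM NaCl and 10% glycerol, then snap-freeze single-use aliquots at about 1 mg/mL for −80 °C storage.

A thawed aliquot passes if it is about 90% pure, intact and biotinylates an AviTag protein of a different size with 50 µM biotin, 1 mM ATP and 5 mM magnesium chloride over two hours at 37 °C. Judge the streptavidin blot by the substrate band, because free AirID generally shows no band of its own even when active, though the fusion may. Include no-ATP and no-enzyme controls, since the substrate may arrive already biotinylated. This proves catalysis only, so in fixed cells the fusion's streptavidin signal must also follow GFP, with little in GFP-negative cells. Keep the first good batch as your reference.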